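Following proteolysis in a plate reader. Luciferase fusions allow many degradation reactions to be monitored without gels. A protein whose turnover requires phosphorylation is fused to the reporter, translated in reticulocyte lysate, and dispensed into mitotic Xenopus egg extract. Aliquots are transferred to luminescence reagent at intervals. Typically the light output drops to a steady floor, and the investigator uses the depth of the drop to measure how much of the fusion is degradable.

That floor may partly reflect the substrate's history. Kinases in the translation lysate can begin phosphorylating the fusion before the assay starts. Where intermediate phosphorylation signals destruction but extensive phosphorylation prevents it, this lead allows more molecules to survive. A luminometer counts them without revealing their altered mobility.

Two preparations should therefore be compared. One is left untreated. The other receives agarose-bound alkaline phosphatase for 30 minutes at 37°C, in an amount shown by immunoblot to collapse the fusion to its fastest form. Both pass through desalting spin columns, which retain the beads. Free phosphatase is unsuitable because it would alter the extract. Since luciferase can lose activity on warming, a mock incubation with plain beads is particularly useful.

Add equal lysate volumes to the same extract and divide each reading by its own starting value. A lower floor specific to phosphatase treatment indicates that direct addition understated degradation. Confirm on a blot that the slowest form appears later. The precedent is a single transcription factor, and fusions that behave identically either way need no pretreatment.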